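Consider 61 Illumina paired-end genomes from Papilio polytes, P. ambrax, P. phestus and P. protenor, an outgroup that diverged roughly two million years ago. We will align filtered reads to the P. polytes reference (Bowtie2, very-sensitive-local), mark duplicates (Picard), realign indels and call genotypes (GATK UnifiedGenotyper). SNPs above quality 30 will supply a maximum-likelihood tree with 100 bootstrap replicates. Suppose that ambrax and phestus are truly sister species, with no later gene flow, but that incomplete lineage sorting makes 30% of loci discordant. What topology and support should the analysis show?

With 30% of loci discordant, 70% group ambrax with phestus, while each alternative receives about 15%. Across a genome's worth of SNPs, that excess will survive virtually every resampling.

Could poor mapping to the polytes reference erase it? Two million years implies sequence divergence of roughly a few percent, which sensitive local alignment handles well. Some protenor genotypes will be missing in fast-evolving regions, but that mainly removes sites and slightly shortens its branch, with little power to favour a wrong ingroup pairing.

Rooted on protenor, the tree should show ambrax and phestus as sisters, with polytes sister to that pair, and bootstrap support at or near 100%.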